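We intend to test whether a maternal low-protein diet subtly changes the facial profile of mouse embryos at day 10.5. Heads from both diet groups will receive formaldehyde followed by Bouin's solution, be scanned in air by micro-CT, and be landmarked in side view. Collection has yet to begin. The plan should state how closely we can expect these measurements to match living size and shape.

Scan measurements are usually taken at face value, but this preparation can cut linear size by about a quarter and deform the profile. We will instead fix both groups overnight at 4°C in 4% formaldehyde and 5% glutaraldehyde in phosphate-buffered saline, then soak them in iothalamate meglumine for 1 hour at room temperature. We expect nearly a tenth of linear shrinkage and possibly slight distortion. Since labs' results differ, we will compare six to ten embryos fresh and after scanning, and interpret only shape differences well beyond the processing change.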